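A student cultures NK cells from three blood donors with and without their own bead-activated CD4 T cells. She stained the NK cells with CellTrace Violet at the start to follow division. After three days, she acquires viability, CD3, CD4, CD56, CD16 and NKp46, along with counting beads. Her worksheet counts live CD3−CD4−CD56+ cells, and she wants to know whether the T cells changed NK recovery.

What would her worksheet get wrong?

It could understate recovery in the mixed wells, even making help look harmful. NK cells can acquire CD3 from T cells they touch, sometimes a third or more of them, and may also become CD4-dim. Both exclusions discard real NK cells, probably favouring the loss of helped ones.

How should she count instead?

She should gate tight live singlets, select violet-positive cells including divided generations, and confirm NK markers. Only then should she view CD3 and CD4, keeping negative and dim events and removing those as bright as T cells in the same well. She should do this in every condition and report 1 − (strict count/inclusive count) per donor.

How can she verify that the dim cells are NK cells?

The evidence for transfer is limited, and indirect for CD4, so checking is worthwhile. She can disperse a fresh culture with EDTA, sort the dim cells and confirm microscopically that they are single. They should contain far less CD5, CD4 and CD40LG RNA than sorted T cells.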